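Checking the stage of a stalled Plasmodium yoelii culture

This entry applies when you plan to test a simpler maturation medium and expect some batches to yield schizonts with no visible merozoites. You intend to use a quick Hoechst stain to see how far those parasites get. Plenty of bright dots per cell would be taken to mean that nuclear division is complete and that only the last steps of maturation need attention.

Dots may overstate progress. Arrested Plasmodium berghei pbsip2 mutants can show more than ten Hoechst foci in over a third of schizonts, but that many Giemsa nuclei in only a few percent. Check whether your stalled cultures behave similarly.

Smear each batch for Giemsa as well, and include a fully segmented control, in which the stains should agree. Count blind with matching bins, and log foci and nuclei in separate columns. When only stalled parasites give conflicting counts, use an envelope marker or electron microscopy before recording division as either complete or failed.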